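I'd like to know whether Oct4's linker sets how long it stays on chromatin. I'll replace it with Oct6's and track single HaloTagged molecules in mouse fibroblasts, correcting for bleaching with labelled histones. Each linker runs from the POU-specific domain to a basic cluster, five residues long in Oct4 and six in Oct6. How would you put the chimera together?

Bleaching would be most people's worry, but your histone correction covers it. Look instead at the working element right beside your replacement. Edits that spill into a neighbour make their target seem responsible for too much. Microbiologists face this reasoning problem with Zymomonas: a mutant lacking ATP synthase's catalytic part also makes little ATP by other routes, for reasons unknown, and so can exaggerate the enzyme's role.

Your neighbour is the cluster. A gapless swap would add Oct6's first cluster arginine, and you'd ascribe any effect on residence time to the linker. That residue apparently abolishes a chimera's residual reprogramming ability, though I can't predict its effect on tracking.

Treat each run of arginines and lysines as indivisible. Match their ends, put a gap inside Oct4's, and take donor sequence only up to where Oct6's run begins. Continue with Oct4's entire run, accepting a different length. If alignments dispute a residue, track versions with and without it alongside wild type.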